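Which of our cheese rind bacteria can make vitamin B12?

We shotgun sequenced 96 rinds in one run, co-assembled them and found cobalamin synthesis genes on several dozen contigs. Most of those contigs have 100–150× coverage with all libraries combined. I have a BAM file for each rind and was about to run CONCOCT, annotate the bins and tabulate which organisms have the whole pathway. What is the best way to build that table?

Your table depends mostly on getting contigs into the right genomes. A split genome makes a pathway look incomplete, while a mixed bin can create a false producer. You have only about 1–1.6× per rind, where CONCOCT's log profiles are distorted by pseudocounts and random sampling. It is better suited to fewer, deeper libraries. Since yours are already sequenced, bin on the counts themselves.

1. From each BAM, count reads x_ij for contig i in rind j, using contigs above roughly 1 kb. Pooling the rinds would discard the signal.
2. Set up a multinomial mixture, conditional on each contig's total, in which genome k has weight π_k and rind proportions a_kj summing to one. MetaGen implements this.
3. Obtain K starting groups by cosine-distance hierarchical clustering of the top 10–30% of contigs by read count.
4. Working in logs, calculate q_ik ∝ π_k ∏_j a_kj^x_ij. Then set π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij. Normalize each quantity, iterate until stable, and give each contig its likeliest genome.
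5. Select the K with the lowest BIC = −2 log L + K(P+1) log N, where L is the likelihood, P is 96 and N is the number of contigs.
6. Estimate completeness and contamination from single-copy genes, and look for consistent taxonomy within bins.
7. Annotate the bins and list their pathway genes beside those quality scores. Mark absences from incomplete bins as unresolved.

Be cautious about strain-level claims and species whose abundances track each other, since these may share a bin.

The advantage of counts rests mainly on older simulations, and results elsewhere are inconsistent. Test it by simulating 96 rinds at your depth from known genomes, then comparing both binners' precision, recall and adjusted Rand index.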